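Staining yeast nuclei for the protein RPA is supposed to tell us how much broken DNA has been pared to a single strand. But RPA also gathers in unidentified clumps, even in mutants that cannot do the paring, so summed fluorescence should exaggerate it.

Sports scientists likewise score a drink by intake minus urine. A rich milk drink can look excellent while some supposedly retained water leaves in stool. Either number can grow without any more of the thing we care about.

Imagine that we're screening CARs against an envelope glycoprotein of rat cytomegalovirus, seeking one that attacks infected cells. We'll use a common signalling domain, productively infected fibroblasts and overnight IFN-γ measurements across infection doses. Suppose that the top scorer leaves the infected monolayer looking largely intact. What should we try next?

Before redesigning anything, notice that our score accepts stimulation from any source, and so may overrate the one we want. Antigen on free particles could be our clump, or our stool water. We may have selected the best virion detector.

Virions do directly activate a CAR against mouse cytomegalovirus glycoprotein B, so dose-dependent cytokine can't establish cell recognition. Whether ours behave that way needs testing. Leave out the fibroblasts, and give 50,000 T cells purified virions at zero and 0.5–8 infectious units each for 24 hours, alongside irrelevant-CAR and non-transduced controls. Then confirm surface antigen on unpermeabilised targets, and rank the candidates again by specific lysis.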